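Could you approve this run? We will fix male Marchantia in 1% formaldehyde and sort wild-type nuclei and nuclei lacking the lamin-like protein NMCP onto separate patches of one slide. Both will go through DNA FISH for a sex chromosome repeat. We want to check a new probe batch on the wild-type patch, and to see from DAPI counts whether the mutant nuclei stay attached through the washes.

Whenever differently organized samples are crosslinked and probed, one may conceal its target and look falsely empty. Your mutant is such a case: routine fixation can abolish its repeat signal, probably by obstructing hybridization, so that patch may well have no spots.

To mislead you, however, those missing spots would have to enter a result. You are judging the probe on wild type, which works under routine fixation, and counting mutant nuclei by DAPI, which needs no hybridization.

Go ahead as written. Look for the usual compact, peripheral signal in wild type, and count mutant nuclei in the same fields before and after the procedure.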